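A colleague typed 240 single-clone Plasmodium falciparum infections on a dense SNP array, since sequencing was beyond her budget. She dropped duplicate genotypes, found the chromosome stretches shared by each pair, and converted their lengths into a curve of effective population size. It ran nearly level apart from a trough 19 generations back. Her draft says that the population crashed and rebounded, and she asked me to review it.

I advised withholding that claim. Whatever the instrument, and even with accurate calls, segments from ancestors less than 1.5 generations back can help produce an IBDNe trough near generation 20. Dropping duplicates leaves the siblings that carry them. Deleting these segments greatly shrinks simulated troughs, but real segments come undated. A higher length cutoff keeps them and worsens older estimates. Since labs report mixed results, she should simulate a smooth history at her array's density and compare curves with and without those segments. A crash needs independent evidence.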